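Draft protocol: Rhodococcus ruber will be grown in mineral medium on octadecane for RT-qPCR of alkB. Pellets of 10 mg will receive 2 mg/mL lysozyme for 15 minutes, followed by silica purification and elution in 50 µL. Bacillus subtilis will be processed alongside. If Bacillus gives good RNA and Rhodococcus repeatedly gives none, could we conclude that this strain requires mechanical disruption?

Comments: The verdict would rest on one treatment strength, vouched for by a very sensitive control. Such a control shows that the reagents work, but a target needing more can still sit at background. Embryonic neurons illustrate this: a dose of guidance protein that repels one population leaves another seemingly unaffected, probably through insufficient signalling, although it responds to fivefold more.

Bacillus is your sensitive population, and Rhodococcus the seemingly unaffected one. You would mistake a difference of degree for complete resistance, and might move to steel beads, which seldom deliver intact RNA from this genus.

So the conclusion would not follow. Rhodococcus is reliably lysed by a stronger, longer digestion. Extracellular polymers might trap smaller amounts of enzyme, but that explanation is untested. Revise as follows.

1. Drain each pellet completely, and resuspend it in 100 µL of 40 mg/mL lysozyme with no SDS.
2. Hold it at 37 °C for one hour.
3. Continue with the silica kit's lysis buffer and column. Do not substitute TRIzol, which tends to fail after this digestion.
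4. Treat with DNase, and confirm sharp 23S and 16S bands before reverse transcription.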